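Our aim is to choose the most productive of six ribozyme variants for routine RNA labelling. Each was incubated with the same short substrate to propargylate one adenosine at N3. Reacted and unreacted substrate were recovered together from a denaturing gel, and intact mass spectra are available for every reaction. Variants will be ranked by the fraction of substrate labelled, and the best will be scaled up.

We will estimate labelling as I(+28)/[I(+28) + I(0)], where I is the intensity at that shift from unmodified RNA. During gel workup, the initial +38 Da adduct hydrates to a ring-opened formamide (+56 Da) and deformylates to +28 Da. Integrating only +38 or +56 would make productive variants appear inactive.

Conversion appears essentially complete, but its rate is unknown, so any residual earlier forms will be added to both numerator and denominator. Because the +28 Da aminoimidazole remains clickable, we will check the ranking by biotin azide click and gel shift.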